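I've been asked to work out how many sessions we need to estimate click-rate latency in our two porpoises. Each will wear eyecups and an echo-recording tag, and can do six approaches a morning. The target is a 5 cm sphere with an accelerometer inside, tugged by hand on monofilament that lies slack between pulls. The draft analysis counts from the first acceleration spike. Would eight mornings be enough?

Before counting replicates, I need to know what they would converge on. Our clock starts on something the apparatus feels, whereas the subject can only answer what reaches its senses. If the first regularly precedes the second, every trial errs in the same direction, and repetition just narrows the interval around a wrong number.

That first spike will be the monofilament coming taut and twisting the sphere round. The echo hardly changes meanwhile, so the animals are probably unaware of it. With a lead of perhaps 100 ms and responses taking 50–150 ms, I could spend eight mornings establishing a latency that is double the real one.

So I'll change the draft. Zero will be the tip of the V in each animal's echogram, where the sphere stops getting nearer and begins to recede. The accelerometer will give pull strength, as gravity-free RMS over 500 ms from the first transient.

This also changes what I count, because only trials with a sharp, unobscured V are usable, and the tug must beat an approach of about 1 m/s. I'll make the first morning a pilot, measure our own sensor's lead, and check that echo strength and slope stay nearly steady through it. Then I'll book the remaining sessions from the yield of clean Vs and the scatter of responses timed from their tips.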